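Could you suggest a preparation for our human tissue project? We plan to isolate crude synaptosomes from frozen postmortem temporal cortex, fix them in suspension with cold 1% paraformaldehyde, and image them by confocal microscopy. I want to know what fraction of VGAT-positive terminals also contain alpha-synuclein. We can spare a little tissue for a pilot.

Spend that tissue on finding out whether your objects are single terminals, since an attached neighbor could supply the alpha-synuclein signal.

Even mild, quenched paraformaldehyde clumps crude mouse synaptosomes, while ethylene glycol bis(succinimidyl succinate), or EGS, adds no clumps by eye. For human material, the paraformaldehyde problem is anecdotal and EGS remains unproven.

Resuspend in ice-cold PBS, pass once through a 27-gauge needle, and split three ways. Leave one portion unfixed, fix one as planned, and give one 2–2.5 mM EGS for 10 minutes. Quench with 50 mM glycine, pH 7.0, for 30 minutes at 4°C. Capture on positively charged glass for an hour, confirm that washing leaves the particles attached, and compare at equal density in brightfield.

That reveals only what fixation adds. Unfixed synaptosomes aggregate too, and dilution doesn't undo it, so limit spins and delays. Also stain for VGLUT1 alongside VGAT and count double positives, since these markers seldom share a terminal.

If all portions show clumps or double positives, cut handling and retest. If neither fixative adds any, keep paraformaldehyde. If it alone does, choose EGS.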